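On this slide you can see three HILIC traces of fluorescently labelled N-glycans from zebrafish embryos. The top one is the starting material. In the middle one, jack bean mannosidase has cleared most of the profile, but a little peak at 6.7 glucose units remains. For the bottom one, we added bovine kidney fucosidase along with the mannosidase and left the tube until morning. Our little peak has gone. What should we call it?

Most of you will say it is fucosylated. But ask yourselves why it resisted mannosidase. Core fucose does not shield the mannose arms, whereas a terminal GlcNAc does shield its arm. And fucosidase purified from kidney can bring along as much as 0.2% or so of β-N-acetylglucosaminidase. Give that a whole night with a scarce substrate, and the cap may come off. Mannosidase then finishes the job, with no fucose involved.

So take a fresh aliquot and give it glucosaminidase alone, next to an untreated control. With a 2-AB label, a move from 6.7 to about 6.2 fits a hybrid glycan losing its cap. Would a similar move with the fucosidase prove fucose? No, because either sugar is worth about half a unit.

Next, weigh the molecule. Fucose contributes 146.06 daltons and GlcNAc contributes 203.08. Until the composition includes fucose, keep the peak out of your fucosylation total.

The contaminant's role is inferred, and lots differ. You can test yours on a GlcNAc-terminated standard without fucose, under identical digest conditions.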